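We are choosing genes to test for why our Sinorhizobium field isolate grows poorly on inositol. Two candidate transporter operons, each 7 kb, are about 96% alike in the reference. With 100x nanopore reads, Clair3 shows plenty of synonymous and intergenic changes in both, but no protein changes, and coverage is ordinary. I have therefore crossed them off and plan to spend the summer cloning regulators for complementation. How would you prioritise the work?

Put the transporters back on the list until you have resolved them. Long, similar operons with many variants can trade reads during mapping. Coverage looks ordinary, but a real missense or stop allele can be diluted until Clair3 omits it, even between correctly called SNPs. Most alternative callers are vulnerable too.

1. Compare allele fractions across both operons with those in single-copy genes. Look for excess mixtures involving the other operon's base.
2. Run Medaka with the matching basecaller model. Its ability to rescue these sites is only sparsely documented, so confirm the calls in step 3.
3. Base your decision on a separate consensus for each operon, made from reads anchored well into unique flanking DNA or from an assembly spanning it. Count the anchored reads and check that they agree. Continued disagreement raises the possibility of additional copies or an impure culture.
4. Translate the resolved genes and compare the proteins with the reference.

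If a damaging change appears, complement that transporter first. If the proteins match, move to the regulators. An unresolved operon remains a candidate.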